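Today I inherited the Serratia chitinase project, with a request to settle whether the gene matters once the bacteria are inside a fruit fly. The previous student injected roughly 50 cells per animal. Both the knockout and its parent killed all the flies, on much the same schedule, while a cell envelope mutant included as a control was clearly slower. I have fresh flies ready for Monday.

The natural move is to repeat this with more flies. But even 50 cells may let a weakened strain overwhelm them, and the envelope control proves only that severe defects show. Instead, I will dilute the parent in threefold steps until about 5–10% of flies survive, then compare strains there and threefold higher. I will plate to confirm equal doses, follow over 50 flies per group for about four days, and run a log-rank test at each dose. Until then, I cannot call the chitinase dispensable.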